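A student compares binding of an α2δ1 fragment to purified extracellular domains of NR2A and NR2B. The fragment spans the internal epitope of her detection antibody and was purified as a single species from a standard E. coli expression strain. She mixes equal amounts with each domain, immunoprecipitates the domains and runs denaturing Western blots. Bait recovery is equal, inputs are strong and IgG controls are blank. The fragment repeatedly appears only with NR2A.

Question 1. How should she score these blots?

She should score them as usual with her existing antibody, reporting binding to NR2A and none detectable to NR2B.

Question 2. When would that be unsafe?

In tissue, partners may bind differently modified α2δ1 pools, and an internal antibody may miss one, possibly because of sugars. Such pull-downs need α2 N-terminal and δ1 probes.

Question 3. Which fact removes that concern here?

Her fragment comes from ordinary E. coli, so both baits received the same unglycosylated species, which the antibody demonstrably detects. Her conclusion holds for that fragment under these conditions.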